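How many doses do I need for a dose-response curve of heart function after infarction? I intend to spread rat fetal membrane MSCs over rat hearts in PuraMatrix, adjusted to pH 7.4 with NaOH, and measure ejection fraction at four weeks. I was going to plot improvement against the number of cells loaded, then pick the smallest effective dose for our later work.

Your curve would overstate the live dose delivered, because NaOH-neutralized PuraMatrix increases death of these cells within ten minutes. Extra dose groups cannot repair that. Neutral gel that is sonicated and centrifuged spares cells initially, but nearly all of it leaves the beating heart within an hour. Acidic gel preserves viability for that hour and stays attached. Before choosing dose levels, change the vehicle: mix unneutralized peptide in sucrose with cells in Hanks' balanced salt solution, to 0.8–1.0% peptide, immediately before coating. Build your curve with that preparation.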